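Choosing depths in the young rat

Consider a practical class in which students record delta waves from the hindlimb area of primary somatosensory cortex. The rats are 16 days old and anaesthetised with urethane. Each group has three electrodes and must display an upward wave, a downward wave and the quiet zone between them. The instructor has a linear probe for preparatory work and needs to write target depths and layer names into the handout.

The handout should start from about 200 µm for positive waves in layer II, 850 µm for the minimum near the IV–V border, and 1,500–1,600 µm for negative waves in layer VI. The outer two depths are anatomical estimates.

Adult values, with a reversal near 400 µm and a layer V peak, would mislead the class, especially if scaled down. Although the layers have almost reached their final thickness, middle-layer synaptic currents remain weak. A layer VI generator dominates, placing a gradual reversal at about 750–900 µm.

Because these figures rest on few animals, the instructor should check several pups beforehand. Record across the cortex against a neck wire, align to the pia, and compute mean squared voltage at 0.5–3 Hz. Confirm opposite signs around the trough, and print its median depth and spread. Verify the layers from marked tracks, dividing histological depths by √(area after processing / area before).

Students should expect small waves and a broad quiet zone, and some pups will barely show a reversal.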